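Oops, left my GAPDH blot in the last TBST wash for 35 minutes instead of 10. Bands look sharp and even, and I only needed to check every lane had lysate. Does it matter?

No, it doesn't matter. An extra 25 minutes in TBST would at most weaken the signal slightly, and your sharp, even GAPDH bands show that every lane had lysate. There's no need to repeat it, so save the image and carry on.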